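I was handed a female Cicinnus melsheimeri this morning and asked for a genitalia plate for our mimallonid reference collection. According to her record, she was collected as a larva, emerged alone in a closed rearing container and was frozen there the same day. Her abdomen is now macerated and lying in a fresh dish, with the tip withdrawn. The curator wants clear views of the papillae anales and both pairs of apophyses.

Ordinarily I would clean, extend and then photograph, an order whose weakness is that it can discard evidence before anyone sees it. Mimallonid females may carry loose setae, apparently from a mate, in pouches next to the papillae, and drawing out the segments can dislodge most of them. Where that is possible, I should photograph the withdrawn tip first and keep the contents for comparison with a male.

Could this female have received any? She would have needed contact with a male, but she emerged by herself and died in the same closed container. She never mated, so there are no transferred setae to lose. Extra photographs of the retracted state and vials for each side would protect nothing.

I will follow the ordinary order. I will brush off the scales, ease the segments out while they are soft, finish cleaning and stain lightly, taking care around any sacs attached to the apophyses. Then I will make dorsal and ventral focus stacks and store the preparation in glycerol. If she has pouches, I will describe them as anatomy, and the caption will give her rearing history.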